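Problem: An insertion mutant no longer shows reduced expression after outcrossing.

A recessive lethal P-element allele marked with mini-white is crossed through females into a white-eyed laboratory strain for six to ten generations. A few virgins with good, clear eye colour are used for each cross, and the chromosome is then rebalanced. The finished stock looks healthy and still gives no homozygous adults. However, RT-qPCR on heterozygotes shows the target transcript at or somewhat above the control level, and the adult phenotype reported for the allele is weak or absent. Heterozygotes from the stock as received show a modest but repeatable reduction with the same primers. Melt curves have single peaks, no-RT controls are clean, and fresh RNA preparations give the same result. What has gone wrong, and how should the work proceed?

Most likely the original insertion has been lost and you have followed a second mini-white element. Some stocks carry more than one, and choosing a few females with the clearest eye colour favours the more strongly expressed element while recombination separates the two. The intended allele may give only pale eyes, and the wrong line need not match wild-type expression. The absence of homozygotes does not confirm the allele, because the other insertion, or a mutation linked to it, could also be lethal.

Test this by PCR with one primer in the P-element end and one in the flanking genomic DNA. Run several single flies from the finished stock, the stock as received and the white-eyed strain, with a control amplicon for DNA quality and another internal to the element. An internal product without the junction indicates an insertion elsewhere. Also cross both stocks to a deficiency or independent lethal allele of the gene. If the outcrossed stock lacks the junction and complements, while the original has it and fails to complement, the allele is gone.

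In that case, restart from the original stock. Set up about ten single-female crosses each generation, covering every shade including the palest, genotype the mothers once they have laid, and continue only from positives. Two eye colours at the same age and sex, or well over half the progeny being pigmented, suggest a second element. Positives may still carry both, so continue until their pigmented offspring are all one shade. Keep two or three independent lines and recheck them after balancing, with the wrong line as an extra control. Inverse PCR can locate the extra insertion if it proves hard to remove.

If the junction is still present, the likely explanation is genetic background. The original reduction and phenotype may have reflected the balancer, linked variants or an unmatched control, and a heterozygote's one good copy can mask a modest loss. Cross each stock to the white-eyed strain and compare unbalanced carriers with their non-carrier siblings, matched for age and sex, using two stable reference genes. Allow about six biological replicates, since a true heterozygote may be down by well under half. Use primers spanning the insertion site where possible, since transcripts starting within the element can inflate a downstream signal.

If verified carriers still show no difference, confirm the reported phenotype with an independent allele or RNAi before building on it.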